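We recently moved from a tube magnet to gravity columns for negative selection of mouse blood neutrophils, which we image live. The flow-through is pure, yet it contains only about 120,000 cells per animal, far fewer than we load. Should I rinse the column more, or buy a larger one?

Neither is likely to help if platelets are riding on your neutrophils, as often happens in mice. Such aggregates probably stay on the column, and washing removes only free platelets. Check for CD41 on Ly6G-positive cells. If it is common, deplete the donors' platelets with intravenous anti-GPIbα, about 2 µg/g, several hours to a day before bleeding, under ethics approval. Twice the yield or more is possible, though not firmly established. Compare output-to-input ratios with isotype-treated mice, and keep the change if recovery improves without activation.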